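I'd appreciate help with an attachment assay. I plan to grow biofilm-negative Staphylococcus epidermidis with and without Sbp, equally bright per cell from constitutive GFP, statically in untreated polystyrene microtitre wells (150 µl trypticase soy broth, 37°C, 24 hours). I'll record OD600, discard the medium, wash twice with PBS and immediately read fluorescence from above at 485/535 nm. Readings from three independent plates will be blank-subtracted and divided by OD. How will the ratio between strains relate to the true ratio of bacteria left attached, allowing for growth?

You are reading a layer of cells on the well bottom, so the question is whether each additional cell adds the same amount of light. That would fail if the layer were thick enough to shade itself. A washed, biofilm-negative strain leaves scattered cells, small clusters or at most a few layers, roughly a few micrometres deep, which attenuate very little light at 485 or 535 nm. Washing also removes most of the fluorescent broth, and both strains have the same brightness per cell and the same reading geometry. At a gain that keeps the brightest wells on scale, blank-subtracted fluorescence will be proportional to the number of attached cells.

Dividing by the OD600 taken before washing then allows for differences in growth. Your ratio between strains should therefore closely match the true growth-adjusted ratio of bacteria left attached, within the scatter among your three plates. If Sbp leaves three times as many cells attached for the same growth, expect about three times the normalised signal.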